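Why would a gap seen in every slice of an eye scan not be real? I read that conventional optical coherence tomography detects only one polarization of light. Collagen alters polarization, so intact tissue can look detached from every view. Many views of one faulty signal repeat its fault, and only polarization-independent imaging escapes it.

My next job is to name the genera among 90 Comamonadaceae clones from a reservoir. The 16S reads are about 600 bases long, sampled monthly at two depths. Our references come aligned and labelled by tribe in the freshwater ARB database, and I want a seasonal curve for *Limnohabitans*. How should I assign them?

Any trees I build would start from one input, and so repeat its errors. They are my slices, and the supplied alignment is my signal. With few bases separating these genera, misaligned columns could give consistent, wrong names and inflate my curve.

Even curated alignments and labels can mislead here: Lhab-A2 appears to mix *Limnohabitans* with *Polaromonas* relatives. I'll add near-full-length cultured references for both, plus *Rhodoferax*, *Curvibacter* and every other neighbour, strip the gaps, and realign them all with my clones in MAFFT. Then I'll compare trees at full length and trimmed to my 600 bases. Clones with stable, supported placements get a genus, and the rest get only family and database label.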